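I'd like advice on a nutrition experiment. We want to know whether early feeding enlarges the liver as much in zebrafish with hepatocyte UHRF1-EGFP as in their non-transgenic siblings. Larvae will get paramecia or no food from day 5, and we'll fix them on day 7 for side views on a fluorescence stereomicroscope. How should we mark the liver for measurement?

Start from the fact that your transgene disturbs the very cells you need to see. Any label that depends on their normal activity may fade in the worst affected animals. Fly researchers encounter this when a stress reporter dims in cells far into death, probably depleted by dying itself, so that only survivors appear to have responded.

The tempting choice for you is Cy3-streptavidin on everything, since siblings have no EGFP. But it detects the liver's own biotin, and in UHRF1 overexpressers the signal disappears between days 5 and 7, probably along with other hepatocyte functions. Siblings retain it. You would underestimate transgenic livers and might decide that they can't grow in response to food.

I would use two labels. Stain all larvae overnight at 4°C with 1:500 Cy3-streptavidin, avoid peroxide, and confirm that EGFP survives fixation and methanol. Collect extra transgenics on day 5, while both signals are present, and check that independent green and red tracings give matching areas. Fasting could also affect staining, so compare some day 7 outlines with anatomy in every group. Provided that these checks pass, measure left-lobe area by EGFP in all transgenics and by streptavidin in siblings, and state which label each group used.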